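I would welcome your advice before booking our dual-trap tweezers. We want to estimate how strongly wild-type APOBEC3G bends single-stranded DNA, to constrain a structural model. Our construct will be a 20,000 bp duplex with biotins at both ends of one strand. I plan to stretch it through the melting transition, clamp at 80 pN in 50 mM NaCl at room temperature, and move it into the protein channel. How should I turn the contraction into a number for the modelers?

The usual calculation divides the contraction of the melted duplex by its nucleotide count, and here that would overstate the single-strand effect about tenfold. The complement remains attached after melting, and most of the APOBEC3G signal requires it. The protein probably makes the two strands share the tension, though real compaction involving the second strand is also possible. An oligomerization-deficient mutant won't help, since F126A/W127A ends up at about the same shortening. You need to change the substrate.

1. Capture one duplex and hold it at 50 pN. Your labeling is suitable, because the biotinylated strand will stay connected to both beads.
2. Move into T7 DNA polymerase in its reaction buffer, with no dNTPs, and let the exonuclease remove the complement. This matters more than anything else in the plan. The tether lengthens as it becomes single-stranded, so wait for it to reach the full single-strand extension.
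3. Wash thoroughly into your 50 mM NaCl buffer, leaving the enzyme and its magnesium behind.
4. Raise the force to 80 pN and record a baseline. Expect about 0.60 nm per nucleotide, or 12 µm for your construct.
5. Enter 50 nM APOBEC3G, which is close to saturating, and follow the extension to its plateau. A single exponential describes binding on this substrate.
6. Divide the amplitude by 20,000. Plan to resolve a change on the order of 100 nm, where melted duplex would move by about a micrometer.
7. Repeat at 10 pN if the model concerns lightly loaded DNA. The shortening there is about four times that at 80 pN, and a rapid release from high force will miss it, so let the protein equilibrate at 10 pN. Below that force, secondary structure complicates the reading.

Send the modelers only the amplitudes from digested tethers, each with its force.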